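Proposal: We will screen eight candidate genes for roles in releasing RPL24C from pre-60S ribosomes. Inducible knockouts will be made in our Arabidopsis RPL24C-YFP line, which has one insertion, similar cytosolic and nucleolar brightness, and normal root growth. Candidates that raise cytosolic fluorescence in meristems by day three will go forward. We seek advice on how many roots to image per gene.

Review: Replication depends on the expected effect, and here one number reflects two quantities, free and particle-bound protein. If a treatment drives such contributions apart, their combination can conceal both changes. Honey bees can spend equal time in ultraviolet and blue light although most enter blue first, probably because ultraviolet holds them longer. Timing more bees would only sharpen the apparent tie.

Cytosolic brightness is your total time, and retention on particles is the preference hidden inside it. The outcome in Arabidopsis is worse than a tie. For reasons still unknown, the already strong cytosolic RPL24C-YFP signal drops when release fails, against the yeast and human precedent. You would reject true hits at any sample size.

Build the screen in YFP-NOG1-1, a normally nucleolar factor whose release, by inference from yeast, awaits that of RPL24C. Score background-subtracted cytosolic gain at fixed settings. The evidence is too thin to supply a threshold, so pilot a known release knockout and choose root numbers from its effect and the variation among controls. Since other maturation defects could move this reporter, budget for mass spectrometry of cytosolic 60S fractions to confirm RPL24C retention in every hit.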